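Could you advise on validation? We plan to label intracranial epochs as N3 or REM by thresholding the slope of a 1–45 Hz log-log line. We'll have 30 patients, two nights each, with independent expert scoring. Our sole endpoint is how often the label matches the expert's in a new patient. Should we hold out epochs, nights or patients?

I paused over the line, because a rigid model folds whatever it leaves out into the number it returns. Dengue prevalence estimators that treat blood profiles as transferable between hospitals probably turn unrelated site differences into apparent cases this way. In your recordings, the spectrum bends at a lower frequency in N3, steepening the line while the underlying exponent barely moves. A physiological study should therefore measure that knee frequency.

But this misleads only when slope is interpreted as the underlying exponent. Your endpoint is agreement with independent labels, and a correct label is equally correct if a moving knee produced it.

Keep the line, and hold out whole patients, since one person's epochs are correlated. Set the threshold on 29, test on both nights of the remaining patient, rotate, and report agreement per patient.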